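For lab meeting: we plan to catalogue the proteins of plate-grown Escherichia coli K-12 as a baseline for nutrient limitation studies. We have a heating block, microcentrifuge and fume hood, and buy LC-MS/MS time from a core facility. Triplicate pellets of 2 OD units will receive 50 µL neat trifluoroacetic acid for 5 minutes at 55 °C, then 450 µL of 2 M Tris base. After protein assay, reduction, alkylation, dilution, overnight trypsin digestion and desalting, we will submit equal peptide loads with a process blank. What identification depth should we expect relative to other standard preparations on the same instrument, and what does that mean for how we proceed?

An identification requires a peptide to reach the instrument, ionise and match a predicted sequence. We could therefore lose depth through poor extraction, chemical damage, failed digestion or ion suppression, each of which would make a protein look absent.

Starting with extraction, 2 OD units is roughly one to two billion cells, or a few hundred micrograms of protein, far more than an injection needs. Neat trifluoroacetic acid readily dissolves an E. coli pellet of that size, including its membranes, so we need no sonicator and have no detergent to remove. Could the acid cleave or modify proteins enough to spoil database matching? Prolonged heating in aqueous acid would, but five minutes at 55 °C with little water should do very little.

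Next we check neutralisation. Our 50 µL of acid is about 0.65 mmol, against 0.90 mmol of Tris. That leaves 0.25 mmol of free base to 0.65 mmol of protonated Tris, giving a pH near 7.7 once cool, which suits reduction, alkylation and trypsin. The resulting salt would hinder digestion and electrospray, but we already dilute before the first and desalt before the second. The hood handles the fumes, and the process blank reveals identifications contributed by reagents or handling.

What remains is mostly biology and instrument time. K-12 encodes about 4,300 proteins, not all expressed on a plate. As a rough estimate, we might see 1,500 to 2,500 in a single run, depending heavily on the core's instrument, gradient and acquisition mode. Scarce and very hydrophobic proteins will be underrepresented, as they are with other tryptic preparations, so we would read nondetection in the usual cautious way.

We should expect depth comparable to good detergent or urea preparations on the same instrument, with little risk that this extraction limits the catalogue. We go ahead with the triplicates as planned.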